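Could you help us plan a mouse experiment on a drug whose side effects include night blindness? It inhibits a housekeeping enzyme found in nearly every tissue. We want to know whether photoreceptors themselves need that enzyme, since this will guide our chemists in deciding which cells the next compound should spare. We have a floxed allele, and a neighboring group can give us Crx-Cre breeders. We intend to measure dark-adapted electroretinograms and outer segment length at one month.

Your advice to the chemists will depend on where the deletion occurs, and two different lines are called Crx-Cre. The 12-kb line recombines in the retinal pigment epithelium (RPE) as well as photoreceptors. Because rods depend on the RPE, a weak response in that cross could direct you to the wrong cell. The 219-kb BAC-Crx-Cre recombines in the neural retina, with no detectable RPE activity.

The difference can be large. In mice lacking HSP90α everywhere, deleting HSP90β with the 12-kb line gives small animals with whorls in the photoreceptor nuclear layer. With the BAC line, growth and early layering are preserved, although most outer segments never form. I would proceed as follows.

1. Ask your neighbors which construct they hold, and breed with BAC-Crx-Cre. A healthy knockout from their colony is no assurance about the driver, because a surviving paralog can hide deletion in other tissues.
2. Stain retinal sections from mutants and littermates to confirm that photoreceptors have lost the enzyme. Protein in the inner retina can mask that loss on a whole-retina blot.
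3. Examine layering and outer segments around postnatal day 9, then follow later ages. The BAC HSP90 double knockout has only a few rows of photoreceptor nuclei by day 17, so a first look at one month could confuse failed development with degeneration.
4. Interpret your electroretinograms alongside that histology.

Is this sure to work? You can rely on the difference in RPE recombination between the drivers. The difference in phenotype is known for the cytosolic HSP90 pair, and it isn't established that your enzyme will behave likewise. However, the RPE probably needs a housekeeping enzyme too, which is reason enough to leave its copy intact. Obtain the BAC breeders and reserve the first litters for early sections.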